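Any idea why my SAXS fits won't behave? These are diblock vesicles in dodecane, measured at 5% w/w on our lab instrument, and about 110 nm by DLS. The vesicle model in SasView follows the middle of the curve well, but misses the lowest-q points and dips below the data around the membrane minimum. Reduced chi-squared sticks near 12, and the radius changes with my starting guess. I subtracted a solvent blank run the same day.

My best bet is missing polydispersity, plus interparticle scattering at 5% w/w.

1. An overly deep minimum suggests the model membrane is too uniform. Add thickness polydispersity, starting at 0.1 to 0.15, include instrument smearing, and fit the background.
2. The low-q mismatch probably reflects interactions. Rerun at 1% with longer counting. If the concentration-scaled curves differ there, use the dilute data or add a hard-sphere structure factor.
3. The radius is poorly constrained unless you reach comfortably below the first minimum, near 0.006 Å⁻¹ here. Fix it using DLS, with polydispersity around 0.2. That width is only a placeholder, and the DLS polydispersity index is too crude to supply the real one. SasView uses the inner radius, so subtract the wall and outer corona thicknesses from 550 Å.

If the thickness holds steady as you vary that radius by 20%, report it alongside the DLS diameter. A reliable SAXS radius and spread may need a synchrotron.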